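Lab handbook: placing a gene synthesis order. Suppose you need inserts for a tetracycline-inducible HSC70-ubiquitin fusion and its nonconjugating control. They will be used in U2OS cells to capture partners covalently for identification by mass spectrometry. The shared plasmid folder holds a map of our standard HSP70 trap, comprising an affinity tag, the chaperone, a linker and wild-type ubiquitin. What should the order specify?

Most people would copy the HSP70 map and replace just the chaperone. In U2OS cells, that produces an HSC70 trap with almost no significant partners, even though the parent design works. Draft the order as follows.

1. Replace HSP70 with HSC70, keeping the tag, linker and ubiquitin in frame, so that the trap is made as one protein.

2. Specify arginine at residue 48 of ubiquitin (K48R). This is the edit that matters most, as it raises the HSC70 yield from nearly nothing to hundreds of partners or more.

3. Put the stop codon immediately after ubiquitin's two terminal glycines. Conjugation requires that free end.

4. Derive the control from this edited insert by deleting those glycines (ΔGG). Keep K48R, so that the pair differs only in the ability to conjugate.

5. Translate the vendor's final sequences and inspect residue 48 and both stop positions. A ubiquitin pasted from the old map is easy to miss, and much cheaper to correct before cell lines exist.

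6. Order two inserts for the inducible vector: HSC70-ubiquitin K48R and HSC70-ubiquitin K48R ΔGG.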